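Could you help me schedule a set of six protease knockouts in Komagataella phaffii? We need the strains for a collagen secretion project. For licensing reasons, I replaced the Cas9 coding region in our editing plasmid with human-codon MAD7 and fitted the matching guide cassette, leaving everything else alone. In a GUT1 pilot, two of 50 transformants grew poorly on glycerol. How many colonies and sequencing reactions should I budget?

Hold the budget until you check the nuclear localization signal. You probably inherited SV40, which serves Cas9 well but can cost MAD7 more than tenfold here. Build a version with one C-terminal signal from the yeast's Set7 protein. Evidence for this swap is narrow, so compare both signals at GUT1, ideally across several human-codon genes. Host recoding can abolish editing.

Then measure the winner's disruption frequency, p, at your protease loci. Budget ln(0.05)/ln(1−p) colonies each for a 95% chance of a hit: 74 at 4%, but four at 60%. Allow extra for in-frame alleles.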